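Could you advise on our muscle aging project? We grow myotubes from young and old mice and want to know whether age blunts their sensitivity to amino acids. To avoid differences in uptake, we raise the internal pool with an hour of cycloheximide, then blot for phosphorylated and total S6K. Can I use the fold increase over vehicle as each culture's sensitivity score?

Your bands arise from a treatment that does two things at once. Stalled ribosomes stop consuming amino acids, and they stop replenishing unstable proteins. Those include NPRL2, which helps GATOR1 hold mTORC1 down. An age difference in your score could therefore reflect how quickly that restraint decays.

Tagged, overexpressed NPRL2 has a half-life near 15 minutes in human cells, so little would survive an hour. The native mouse protein may be steadier, and how much its loss affects signaling is unknown.

I would score sensitivity this way:

1. Keep both age groups without amino acids for 50 minutes, using dialyzed serum if they need serum.
2. Restore normal medium concentrations with a warm, neutral mixture containing glutamine. Leave glucose and serum unchanged, and omit cycloheximide.
3. Harvest 10 minutes later and compare phospho-T389/total S6K with each culture's mock-treated starved control.

Address uptake by measuring intracellular amino acids in parallel wells. Should you still need the drug, follow NPRL2 in both age groups at 0, 5, 10, 15 and 30 minutes, looking for amino acids and phosphorylation to rise before it declines.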